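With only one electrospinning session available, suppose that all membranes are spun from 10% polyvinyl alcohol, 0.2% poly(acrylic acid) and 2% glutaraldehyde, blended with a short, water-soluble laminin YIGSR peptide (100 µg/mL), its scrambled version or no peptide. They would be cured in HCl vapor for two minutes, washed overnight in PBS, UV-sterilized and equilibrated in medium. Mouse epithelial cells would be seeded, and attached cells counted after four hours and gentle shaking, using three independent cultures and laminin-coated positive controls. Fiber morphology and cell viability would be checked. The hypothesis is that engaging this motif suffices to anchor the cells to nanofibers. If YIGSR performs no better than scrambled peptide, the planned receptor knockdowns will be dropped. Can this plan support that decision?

Your decision depends on YIGSR being available when the cells arrive. It starts at about 0.1% of the polymer mass, and much of that will be buried inside the fibers. The exposed portion might suffice, provided it stays there.

Curing is its only real chance to become attached. In HCl vapor, glutaraldehyde readily links the hydroxyls of polyvinyl alcohol, which vastly outnumber the peptide. YIGSR has no lysine, its terminal amine is protonated in acid, and any imine formed beforehand can hydrolyze. You can therefore expect stable fibers, but cannot count on tethered peptide.

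Next, the fibers swell in PBS overnight. A soluble peptide of about 600 daltons has less than a micrometer or so to travel, which takes seconds to minutes even if the network slows it ten-thousandfold. Most untethered peptide should leave with the wash, and any that remains free cannot anchor a cell against shaking.

YIGSR and scrambled membranes could then perform identically because both are effectively blank. Morphology and viability would look fine, and the laminin control would show only that the cells can attach. Adding more peptide or shortening the wash would not supply the missing tether.

Your poly(acrylic acid), however, provides carboxyl groups for coupling after spinning, so one session is still enough.

As written, the plan cannot justify dropping the knockdowns. Spin all membranes without peptide, cure and wash them, then use EDC/NHS to attach YIGSR or its scramble through an amino-terminal glycine spacer, with mock-coupled membranes as the blank. Quench leftover reactive groups so that nonspecific attachment does not hide a difference, and confirm comparable surface peptide on fully washed, sterilized offcuts, for example with tagged versions. Drop the knockdowns only if YIGSR is demonstrably retained and accessible, yet still does no better than the scramble.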